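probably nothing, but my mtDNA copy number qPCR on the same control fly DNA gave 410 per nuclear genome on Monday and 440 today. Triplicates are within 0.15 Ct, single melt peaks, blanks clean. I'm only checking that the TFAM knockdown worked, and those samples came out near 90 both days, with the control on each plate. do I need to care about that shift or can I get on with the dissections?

Get on with the dissections. Going from 410 to 440 is about 7%, or roughly 0.1 Ct, which is ordinary variation between plates and within the spread of your own triplicates.

Your knockdown samples sit at about 22% of control on Monday and 20% today. That is a difference of more than two cycles, reproduced on both days with the control on the same plate, clean blanks and single melt peaks. The mtDNA depletion is just what you'd expect from a working TFAM knockdown, and there is no reason to rerun it.

When you write it up, express each sample relative to the control on its own plate and call it roughly an 80% reduction. If both days used the same DNA preps, count them as technical repeats. Keep a few frozen aliquots of that control DNA, as it will make a handy reference for later batches.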